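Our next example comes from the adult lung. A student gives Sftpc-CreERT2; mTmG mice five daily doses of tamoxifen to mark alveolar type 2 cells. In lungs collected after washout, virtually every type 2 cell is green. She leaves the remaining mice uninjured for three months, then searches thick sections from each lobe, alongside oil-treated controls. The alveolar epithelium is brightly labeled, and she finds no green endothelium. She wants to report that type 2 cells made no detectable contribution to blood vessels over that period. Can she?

She can. Recall when a blank compartment misleads us. After a brief tamoxifen pulse, Cre activity may be so limited that only a small share of the progenitors recombine. Under those conditions, two Rosa26 reporters can differ more than tenfold in how many cells they mark, and the less efficient one can miss a real fate while labeling others brightly. We would then compare reporters in littermates before excluding anything.

Now look at her starting point. Virtually every type 2 cell was already green when the chase began. Recombination was close to saturation in the very population she is asking about, so there was no sizable pool of unmarked type 2 cells whose descendants could escape her. A more sensitive reporter would have almost nothing left to add, and breeding one in would cost months.

She should therefore score the experiment in the ordinary way. She identifies endothelial nuclei with ERG, checks for surrounding membrane GFP in confocal stacks, and records how many cells and animals she examined. Then she reports no detectable contribution during three months without injury.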